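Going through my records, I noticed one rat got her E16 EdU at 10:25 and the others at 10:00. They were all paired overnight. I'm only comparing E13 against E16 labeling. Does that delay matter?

No, the delay doesn't matter, and you should keep her in the E16 group. With overnight pairing, mating could have happened at any point in a window of roughly twelve hours, and even littermates differ in development by several hours. An extra 25 minutes disappears within that variation, and it is less than 1% of the 72 hours separating your E13 and E16 injections.

Her pups also received an equivalent pulse. EdU is available for roughly an hour or two after injection, whenever you give it, and S phase lasts several hours, so you labeled essentially the same population. If you are collecting days later, the difference in chase length is negligible too. It would only count with a very short chase, such as collecting everyone at 11:00 that morning, in which case you would time each collection from that dam's injection.

Leave the actual time in your records and analyze her litter with the others, without any correction or replacement animal. In the methods, it is enough to say that injections were given between 10:00 and 10:30 and to state whether the morning after pairing was E0, E0.5 or E1, since that convention can shift the apparent age by a whole day. The same half-hour window will be fine for your next round.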